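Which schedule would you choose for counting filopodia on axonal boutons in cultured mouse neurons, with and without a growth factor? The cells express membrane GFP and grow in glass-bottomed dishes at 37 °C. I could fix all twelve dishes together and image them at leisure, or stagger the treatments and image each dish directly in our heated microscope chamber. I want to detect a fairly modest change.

The schedules differ in whether a chemical step stands between a very thin structure and its measurement. Such a step can take away fine detail and leave everything else looking healthy, probably because narrow membrane projections are not well stabilised. Nor need it take the same share from every group.

If your boutons respond that way, the fixed dishes would give undercounts, and newly grown filopodia might be missed altogether. A modest response could look like none.

I would stagger the treatments and image live. Adult Drosophila s-LNv boutons lose numerous filopodia on fixation despite a well-preserved arbor, which is why they are counted in unfixed brains. That doesn't prove your cultures will lose theirs, but it justifies checking before you depend on fixation. Alternate treated and control dishes, keep the light low, and match temperature and reporter expression, which may affect remodelling. In a few dishes from each group, add fixative on the stage and recount the same boutons. Switch to batch fixation only if the counts hold up in both.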